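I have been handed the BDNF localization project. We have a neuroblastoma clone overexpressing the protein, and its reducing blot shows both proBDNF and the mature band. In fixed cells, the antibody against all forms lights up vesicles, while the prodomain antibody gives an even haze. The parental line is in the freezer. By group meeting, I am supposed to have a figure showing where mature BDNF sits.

I want to label those vesicles mature, but that assumes the prodomain antibody can reach its target everywhere. The blot unfolds the protein. In a fixed vesicle, a fold or partner could cover the prodomain and give me the same picture without any cleavage.

What I need most is cells with precursor and no detectable mature band. I will blot the parental line to see whether it qualifies, then stain and image both lines identically, using three independent cultures.

For each antibody, I will score punctateness as 100 × SD / mean of cytoplasmic intensity in summed stacks, leaving out nuclei, and calculate the 3D Pearson correlation with a vesicle marker. If the antibodies disagree in the control too, or I find no control, my legend will read "BDNF lacking an accessible prodomain epitope," with the isoform unassigned. Disagreement only in the cleaving clone would support mature BDNF, which I would confirm by blotting isolated vesicles.

Masking is only an inference from another protein in one cell background, so I also need knockout cells to check for off-target staining.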